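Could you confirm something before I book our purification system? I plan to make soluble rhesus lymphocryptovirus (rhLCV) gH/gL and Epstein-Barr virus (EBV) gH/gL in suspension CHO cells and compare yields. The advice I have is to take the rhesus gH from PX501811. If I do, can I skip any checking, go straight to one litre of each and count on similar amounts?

Use PX501811, but don't count on similar amounts. Choosing it reliably avoids a segment near residue 614 where RefSeq NC_006146.1, despite coming from the same strain, encodes five residues instead of the clone's four. That difference is definite. The much lower mammalian expression of the RefSeq form is a reported finding, and its reach across cell lines and soluble formats is less clear. Neither form has an established yield relative to EBV gH, so the advice cannot set your culture volume.

Two small checks will do. First, translate the final file going to the vendor and compare the residues around 614 with PX501811 itself. An old RefSeq design could slip through on an intact frame and a high identity score. Second, transfect small CHO cultures with both complexes, matching vector, tag and gL supply, and measure the secreted protein.

You needn't buy the RefSeq gene as well. Order the PX501811 version now and size each production culture from its pilot yield.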